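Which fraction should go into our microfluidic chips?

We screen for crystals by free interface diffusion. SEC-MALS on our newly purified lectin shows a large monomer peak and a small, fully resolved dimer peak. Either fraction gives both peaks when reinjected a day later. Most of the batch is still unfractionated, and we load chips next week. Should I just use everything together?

Load each species separately, straight off the column. Since they slowly interconvert, stored fractions become mixtures, and crystals may come from only one form while it is fresh.

Meanwhile, keep up to half the batch at 4 °C and several mg/mL, since a scarce dimer can become dominant. Track its share of the combined peak area daily for at least three days. Repeat size exclusion once that share steadies, or sooner if aggregation starts, and immediately fill matching chips. This rests on little evidence, so test both forms.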